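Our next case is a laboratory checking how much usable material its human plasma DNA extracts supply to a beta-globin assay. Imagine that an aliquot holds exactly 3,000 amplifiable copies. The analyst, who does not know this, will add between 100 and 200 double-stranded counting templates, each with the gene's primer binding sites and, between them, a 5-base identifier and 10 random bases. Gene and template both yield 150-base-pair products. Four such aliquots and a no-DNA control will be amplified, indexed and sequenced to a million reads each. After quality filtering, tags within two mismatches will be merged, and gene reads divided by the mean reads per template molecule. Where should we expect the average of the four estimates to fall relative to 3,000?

Let's follow the molecules. We start with 3,000 amplifiable copies, so plasma fragments too short to span both primers are already excluded. Gene and template are both double-stranded, so neither gets a head start, and we count the templates by their tags, so we needn't know how many went in.

Could their different interiors make them amplify differently? A sustained 1% advantage per cycle would give about 35% over thirty cycles. But they share primer sites and a short product length, and nothing suggests difficult structure, so we expect little bias. Cleanup and sequencing should also lose both about equally.

We now have roughly 320 reads per molecule, so hardly any tags go unseen. Merging absorbs nearly all sequencing errors, and stray tags from misassigned indexes should stand out as singletons for us to discard. Merging also joins some real tags, since each has 436 sequences within two mismatches, out of about a million. With 100 to 200 templates, we lose roughly 2 to 4% of the tags while keeping their reads, which raises the denominator slightly.

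We should therefore expect the average to fall close to 3,000, probably a few percent low, at roughly 2,900.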